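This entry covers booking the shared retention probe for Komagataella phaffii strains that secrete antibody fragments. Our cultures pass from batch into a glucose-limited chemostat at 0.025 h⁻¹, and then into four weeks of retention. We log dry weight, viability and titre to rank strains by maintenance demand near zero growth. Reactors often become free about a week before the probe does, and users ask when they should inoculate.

Most users would start immediately and leave the chemostat running until the probe arrives. Start later instead.

1. Time inoculation so that the chemostat lasts about 280 hours, or seven volume changes. An additional week can nearly double later maintenance and reduce viability and yield, despite steady readings.
2. Confirm steady state and switch every strain at that age, because unequal histories can distort the ranking.
3. Report overdue runs separately, because pooling hides their history.
4. Validate longer holds with replicates at both durations, because the sparse evidence establishes no cutoff.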